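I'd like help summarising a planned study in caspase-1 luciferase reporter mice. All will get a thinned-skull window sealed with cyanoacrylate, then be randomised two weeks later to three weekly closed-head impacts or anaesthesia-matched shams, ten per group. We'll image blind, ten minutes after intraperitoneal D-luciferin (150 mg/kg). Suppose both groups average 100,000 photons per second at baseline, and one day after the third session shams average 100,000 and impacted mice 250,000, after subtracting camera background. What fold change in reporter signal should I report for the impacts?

Report a 2.5-fold reporter signal relative to shams, or a 150% increase, one day after the third session. That is 250,000 divided by 100,000 photons per second, and comparing with baseline gives the same figure because the groups started equal and the shams stayed flat.

The window surgery and glue could cause inflammation or alter light transmission, but both groups received them before randomisation, with two weeks to recover. The unchanged sham signal also argues against drift from healing or repeated anaesthesia. Luciferin dose and timing are matched, and camera background is already subtracted, so no further correction is needed. Give the ratio with a 95% confidence interval calculated from the individual mice.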